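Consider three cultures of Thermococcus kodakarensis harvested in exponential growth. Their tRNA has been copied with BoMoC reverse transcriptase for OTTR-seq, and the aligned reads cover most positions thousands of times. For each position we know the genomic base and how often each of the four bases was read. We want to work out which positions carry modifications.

Start with what produces a mismatch. The enzyme can misread a modified nucleotide, but mismatches also appear at ordinary ones. Precursors may not yet be fully modified, so set their reads aside. With k non-reference reads among n mature reads, the observed rate is k/n.

Background is higher at G and C than at A and U. Each reference base therefore needs its own baseline t, which we take as the 75th percentile of its rates.

Binomial sampling with a flat prior gives the underlying rate a Beta(k + 1, n − k + 1) distribution. Its probability of lying below baseline is p = BetaCDF(t; k + 1, n − k + 1). Adjust these values by Benjamini–Hochberg.

Now let n grow. The distribution narrows until any site truly above t becomes significant. Yet unmodified sites differ in background, and the noisier ones do lie above t. They will pass in all three cultures, since their errors are systematic.

We therefore need a minimum rate as well. A shared 5% is too low, because G and C often exceed it without modification and make up most of these tRNAs. The minimum must itself depend on the base: **high confidence requires more than 10% at G/C or more than 5% at A/U, with adjusted p < 0.05.** Weaker significant sites mix noise with partial or poorly detected modifications, so label them moderate-confidence.

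Strong modifications and short repeats also generate shadow signals. Learn their recurring patterns from mapped tRNAs and remove them, sparing real neighbors such as m¹I57 and m¹A58.

The exact cutoffs are empirical, with no independently measured error rate. Check them on log-scale plots for each base, separating known modifications, and raise any that much of the background exceeds. Confirm recovery of m²₂G26 and m¹G37. Finally, pseudouridine, dihydrouridine and ribose methylations cause few mismatches, so uncalled positions may still be modified.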